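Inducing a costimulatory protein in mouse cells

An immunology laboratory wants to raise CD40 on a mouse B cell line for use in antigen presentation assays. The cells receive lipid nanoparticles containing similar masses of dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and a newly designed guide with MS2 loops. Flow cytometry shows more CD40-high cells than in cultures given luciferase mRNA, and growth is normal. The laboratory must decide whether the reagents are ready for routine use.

A quick approval would credit the guide with a signal it may not have caused. Although MPH has no DNA-binding domain, an excess can activate a promoter without a targeting guide. Surplus protein may act freely once the guide's loops are occupied, but this explanation is unproven. Neither healthy growth nor a luciferase control excludes the effect.

The essential task is to set MPH independently of the other components.

1. Plan around a dCas9-VP64 : MPH : guide mass ratio of 0.8 : 0.00625 : 1. For total RNA mass T, the amounts are 0.443T, 0.0035T and 0.554T. A first dose for 100,000 cells is 80 ng, 0.6 ng and 100 ng. Equal masses provide 160 times as much MPH per unit of guide, so a severalfold cut falls far short.
2. Encapsulate each RNA by itself. Leave dCas9-VP64 and guide unchanged while stepping MPH down from about 100 ng to 0.1 ng, and add a condition without it.
3. At each step, treat parallel cultures with a targeting guide, validated if possible, and a scrambled guide bearing the same loops. Keep untreated cells as the baseline.
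4. Apply one CD40-high gate throughout and subtract the scrambled percentage from the targeting percentage. Select the lowest MPH dose at which the difference is almost maximal and the scrambled culture remains near baseline.
5. Co-encapsulate at the selected ratio and titrate the total amount, again with a scrambled counterpart. Should background climb, lower MPH first and test MPH alone to trace the source.

Only then should the new guide be judged. Its specific effect may be modest compared with the original signal.

The starting ratio has limited support, drawn from human T cell reporters and potent particles. Promoters that do not respond to NF-κB may be less prone to background. Measure it directly, and repeat the titration after any change of promoter, cells or formulation.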